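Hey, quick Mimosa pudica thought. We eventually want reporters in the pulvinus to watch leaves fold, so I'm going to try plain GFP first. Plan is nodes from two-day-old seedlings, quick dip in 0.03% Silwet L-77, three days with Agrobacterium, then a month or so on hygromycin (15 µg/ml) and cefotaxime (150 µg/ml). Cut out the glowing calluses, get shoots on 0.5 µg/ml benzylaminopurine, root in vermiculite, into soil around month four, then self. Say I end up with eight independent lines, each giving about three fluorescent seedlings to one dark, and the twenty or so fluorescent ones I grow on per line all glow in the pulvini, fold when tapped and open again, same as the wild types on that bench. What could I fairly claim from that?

That reads as stable, heritable transformation, with segregation consistent with one active locus per line and GFP expressed in working pulvini. What could undo it is if infection, antibiotics, months of culture or the insertion itself had damaged the movement. But you're testing seed-grown offspring that never went through the treatment, and any inherited damage that mattered would show up as poor folding or reopening. You'd have about 160 plants from eight independent lines behaving like the wild types beside them. So the straightforward claim holds: your method gives fertile transgenic Mimosa that express a reporter in the pulvinus and still fold and reopen, which is the footing your imaging work needs.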